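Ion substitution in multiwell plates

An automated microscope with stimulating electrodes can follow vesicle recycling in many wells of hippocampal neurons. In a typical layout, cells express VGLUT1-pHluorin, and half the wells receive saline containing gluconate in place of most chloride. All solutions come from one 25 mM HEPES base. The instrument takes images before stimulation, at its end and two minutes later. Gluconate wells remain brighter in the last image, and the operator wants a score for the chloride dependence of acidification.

Most people would subtract the control endpoint from the gluconate endpoint, trusting the common base to cancel buffer effects. It does not cancel them. Removing chloride makes the final pH of glutamatergic vesicles sensitive to the buffer they capture, so this score partly measures the saline recipe.

Redesign the plate with six groups: chloride, gluconate and methanesulfonate at both 5 and 25 mM HEPES. Exchange each well shortly before its reading. Collect full time courses, normalise to the rise during stimulation, and fit F(t) = P + (1 − P)exp(−t/τ), leaving the plateau P free.

Because τ includes endocytosis, measure acidification on a rig with fast perfusion. Apply MES saline at pH 5.25 directly after stimulation, record at about 5 Hz, and fit the protected signal's decay, using an unstimulated quench for background and exchange time.

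Expect less HEPES or methanesulfonate to remove the plateau while acidification stays slow. Base the score on whatever persists across substitutes and buffers. Support for this pattern is limited, so confirm it on a pilot plate.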